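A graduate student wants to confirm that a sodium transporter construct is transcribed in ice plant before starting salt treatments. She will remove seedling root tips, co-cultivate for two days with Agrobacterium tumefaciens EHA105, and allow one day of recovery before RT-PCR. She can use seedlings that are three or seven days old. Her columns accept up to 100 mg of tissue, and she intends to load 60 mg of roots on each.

**Question 1. Should she extract the roots?**

No, she should extract cotyledons. In young ice plant seedlings, EHA105 gives transient expression mainly in cotyledons, occasionally in hypocotyls, and at no level that GUS staining detects in roots. Removing the root tip is still worthwhile because more seedlings become transformed, but the wound does not mark where expression occurs. Roots risk a false negative, and whole seedlings probably dilute the signal.

**Question 2. How should she prepare the samples?**

She should wound and infect the three-day-old seedlings, since week-old ones respond poorly, using bacteria induced in acidic AB-MES medium with 200 µM acetosyringone. Alongside them, she should infect a batch with intron-containing GUS, ideally in the same strain and under the same promoter. Bacteria cannot splice the intron, so staining these seedlings whole shows which plant organs express.

After the recovery day, she should cut off the cotyledons, blot them and freeze them immediately, leaving out hypocotyls and roots. Weighing spare pairs gives the pool size as n = target mass / mass per pair. If a pair weighs 2.5 mg, she needs 60 / 2.5 = 24 seedlings, which stays within column capacity. Roughly three quarters, or 18, should contribute expressing cotyledons, although her own staining rate is a better guide. The fraction of expressing cells may be much lower.

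**Question 3. How should she interpret a missing band?**

She needs a plant reference transcript to check the cDNA, a plasmid control to check the PCR, and a no-RT control to reveal contaminating DNA. If her cDNA yields only the reference, she should examine the stained batch before blaming the construct. Unstained seedlings suggest poor delivery, while blue cotyledons justify examining the construct. The organ pattern rests on limited staining evidence, and sensitive RT-PCR might find traces in roots. If she later needs root expression, A. rhizogenes A4 or A8196 is worth testing with an early harvest.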